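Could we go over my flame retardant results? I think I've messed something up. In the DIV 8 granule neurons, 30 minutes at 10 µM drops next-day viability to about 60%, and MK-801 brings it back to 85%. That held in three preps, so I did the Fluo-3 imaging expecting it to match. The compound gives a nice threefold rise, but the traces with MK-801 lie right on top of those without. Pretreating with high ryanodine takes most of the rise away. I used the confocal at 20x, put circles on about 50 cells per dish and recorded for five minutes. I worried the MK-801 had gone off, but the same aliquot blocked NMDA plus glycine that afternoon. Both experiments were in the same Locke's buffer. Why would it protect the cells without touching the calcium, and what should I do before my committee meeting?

I doubt you've messed anything up. My best bet is that your circles report the cell bodies, where ryanodine-sensitive release dominates, while the damaging NMDA receptor influx happens mainly in the neurites. Calcium entering through those receptors can be disproportionately toxic while adding little to the somatic signal.

Timing is the next possibility. You imaged five minutes of a 30-minute exposure, and glutamate may build up later or after washout. Less likely, Fluo-3 is near saturation and hiding a difference.

I'd work in this order:

1. Reanalyse the movies you have. Compare background-subtracted ΔF/F with and without MK-801, over the whole field and then in the neurites with the somata masked out. A reduction there supports the location explanation. If they're too dim, repeat at 40x or 63x, focused on the processes.

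2. Record the full 30 minutes plus 15 to 30 minutes of washout, taking a frame every 10 to 20 seconds at low laser power, with a vehicle control. Match the volume and flow to the viability assay, since perfusion removes released glutamate. Traces that separate late point to timing. Try two or three times the concentration too, where influx may show in the somata.

3. End those runs with 5 µM ionomycin. If the signal barely exceeds the compound's peak, switch to a lower-affinity dye such as Fluo-5F or Fluo-4FF.

4. Run viability with ryanodine, MK-801 and both, including blocker-only controls. Similar protection with no gain from combining them suggests a shared route to death, though the two calcium sources could still be triggered independently. Additive protection suggests two routes, and none from ryanodine suggests the big somatic rise isn't what kills. Include MK-801 added only at washout to test for delayed excitotoxicity.

If imaging still shows no difference, measure influx directly if you have isotope access. Compare ten-minute calcium-45 uptake with and without MK-801, including MK-801 alone because it can lower basal uptake. If that's negative too, the compound may be making the cells vulnerable to ordinary NMDA receptor activity, and I'd check mitochondrial potential with TMRM.

If time is short, do 1 and 4. You can already tell the committee that the early somatic rise depends largely on stores, while about 60% of the viability loss depends on NMDA receptors.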